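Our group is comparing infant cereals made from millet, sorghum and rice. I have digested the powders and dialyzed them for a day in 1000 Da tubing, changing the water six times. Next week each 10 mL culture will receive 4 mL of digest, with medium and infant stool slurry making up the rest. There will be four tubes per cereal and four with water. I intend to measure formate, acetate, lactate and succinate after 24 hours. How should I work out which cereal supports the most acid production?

The natural first move is to subtract the water tubes' final concentrations from those of each cereal. That assumes all the tubes start level, yet cereal digests can retain acids even after dialysis as thorough as yours. Suppose formate finished at 6 mM against an unchanging control of 1 mM. You would claim 5 mM of production, but if the tube began at 8 mM, it really lost 2 mM.

Your most important addition is therefore a starting sample from every tube.

1. Make sure the control water has been through digestion and dialysis too.
2. Withdraw an aliquot from all sixteen tubes directly after adding the slurry. Spin these without delay and freeze the supernatants.
3. Compare each cereal with the control at this starting point, one acid at a time. Similar powders may carry different amounts, so never share a baseline between them.
4. Take further aliquots at about 5, 10 and 16 hours, as well as 24. An early formate or succinate peak could otherwise pass unseen.
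5. Compute ΔC = C(t) − C(0) for each tube, then ΔC(cereal) − ΔC(water). Compare the cereals on this figure, which reflects production minus consumption.
6. Report the starting concentrations and the uncertainty across your four replicates. Close agreement does not rule out carryover, since all four received the same digest.
7. Assay some uninoculated digest. In your recipe, 0.4 times its concentration, plus what the medium and slurry contribute, should match the starting reading.

Freeze spare digest now, because that calculation can replace a lost starting sample. Remaking the digest is a weaker fallback. With neither, you could only give final concentrations, say that production and carryover are inseparable, and forgo the ranking.

There is little evidence on how much acid usually survives dialysis, or why. Your own starting samples will settle the amount for these cereals. If their differences from the control are trivial beside the effects you care about, simple endpoint subtraction will do.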